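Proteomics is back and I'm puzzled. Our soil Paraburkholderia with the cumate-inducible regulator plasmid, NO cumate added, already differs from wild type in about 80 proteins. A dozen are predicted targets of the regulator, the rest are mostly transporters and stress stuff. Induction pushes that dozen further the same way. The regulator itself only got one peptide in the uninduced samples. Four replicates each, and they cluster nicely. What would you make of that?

My best bet is that you have two effects: leaky regulator expression moving the dozen targets, and the plasmid or its selection causing most of the rest. Induction pushing the same targets further is good evidence for leak. One peptide doesn't argue against it, since regulators can act at levels near the detection limit.

- The transporters and stress proteins most likely reflect antibiotic exposure, if only the plasmid strain received it, or the burden of carrying the plasmid. CymR itself can also shift the proteome in the related Burkholderia, so look for changes that cumate reverses.
- Some could be indirect effects of the regulator. Check which of those roughly 70 proteins also move further on induction, remembering that cumate itself can affect transporters.
- Differences in growth phase or processing batch could contribute, and would also give tidy clusters. Check your harvest ODs and run order.

The deciding control is the same plasmid with cymR but no regulator. Add the bare backbone to isolate CymR's effect. Grow all three strains with and without cumate, using identical antibiotic and harvest OD, alongside wild type. Before paying for more proteomics, run RT-qPCR on the regulator, three targets and two stress genes. Targets elevated only with the regulator plasmid confirm leak, while changes shared with the empty vector are background.

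If you need a true off state, check whether your repressor is CymR^AM (S110G, A171V), which raises leak on pBBR1. If so, restore Ser110 and Ala171 and retest in your host. If leak remains, weaken the regulator's ribosome binding site or integrate a single copy, ideally in a deletion background. Meanwhile, your induced versus uninduced comparison is still useful, although it will understate the regulator's effect and may include the reversal of CymR's own effects.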